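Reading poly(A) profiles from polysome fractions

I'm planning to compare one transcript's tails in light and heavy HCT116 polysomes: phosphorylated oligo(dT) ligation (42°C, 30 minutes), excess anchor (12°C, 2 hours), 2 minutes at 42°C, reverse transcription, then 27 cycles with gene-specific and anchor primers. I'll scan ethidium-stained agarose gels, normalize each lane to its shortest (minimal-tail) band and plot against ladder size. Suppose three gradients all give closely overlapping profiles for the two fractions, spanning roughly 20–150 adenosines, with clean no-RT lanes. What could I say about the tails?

The obvious reading is that this transcript has much the same tail-length distribution in light and heavy polysomes.

That could be undone if the assay flattened a real difference. PCR favours shorter products, ethidium gives more signal per molecule for longer ones, and oligo(dT) ligation produces a minimal-tail band that partly reflects the method. However, both fractions yield the same amplicon under the same conditions, so these biases distort them alike. To hide a substantial shift, they would have to collapse the products towards one size, whereas yours span roughly 20–150 adenosines. Normalizing to the shortest band removes differences in overall yield while preserving shape, so enrichment for long tails would still show. Clean no-RT lanes argue against DNA contamination, and three gradients make chance agreement unlikely.

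The straightforward reading holds. Both fractions contain tails of roughly 20–150 adenosines, with no detectable difference in distribution at agarose-gel resolution. For this transcript, heavier ribosome loading is not accompanied by appreciably longer or shorter tails.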